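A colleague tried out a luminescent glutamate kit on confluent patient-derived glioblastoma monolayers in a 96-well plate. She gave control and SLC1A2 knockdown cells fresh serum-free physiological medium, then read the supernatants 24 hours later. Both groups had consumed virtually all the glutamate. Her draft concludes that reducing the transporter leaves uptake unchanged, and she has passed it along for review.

That conclusion could miss a substantial slowdown. Controls can clear the roughly 100 µM supplied within about 3 hours, then sit near zero for 21. Cells working half as fast would also finish overnight, so her readings reflect supply.

Clearance varies between labs, so she should check at 0, 0.5, 1, 2, 3, 6 and 24 hours, including cell-free blanks. She should then compare blank-corrected slopes from the early linear decline, multiplying µM per hour by mL and dividing by mg of protein to obtain nmol per hour per mg.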